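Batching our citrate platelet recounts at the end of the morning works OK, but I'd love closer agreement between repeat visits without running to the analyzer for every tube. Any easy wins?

The easiest win is making the wait more consistent, because citrate counts tend to fall as platelets clump over time.

1. Run two or three smaller batches, aiming to count within an hour of collection, and book repeat visits in the same slot.
2. Leave tubes upright and still at room temperature, then invert gently eight to ten times just before counting. Keep them off the mixer, as even gentle rotation adds clumping and can roughly double the loss over a morning.
3. Fill to the line and always apply the 1.1 dilution correction.
4. Average duplicate counts, log draw and count times, and check a film if there's a clump flag.

To choose your batch interval, count a few tubes fresh and again at 15 minutes and one, two and three hours. If you're using citrate because of EDTA clumping, magnesium sulfate tubes are worth trying in those patients. Their counts generally hold better, but hours on a mixer erase that advantage.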